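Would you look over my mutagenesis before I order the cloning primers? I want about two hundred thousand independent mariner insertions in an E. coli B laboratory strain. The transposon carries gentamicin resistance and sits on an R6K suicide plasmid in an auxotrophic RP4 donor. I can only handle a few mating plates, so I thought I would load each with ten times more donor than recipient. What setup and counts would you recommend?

Each colony on your selection plates comes from a recipient that took up the vector, gained an insertion and came through the mating still able to divide. Extra donors work against that last requirement. RP4's transfer apparatus harms cells lacking entry exclusion, and your plasmid supplies none. At 10:1 you recover far fewer E. coli than at 1:1, presumably because they die, and mutant numbers can fall too. Here is what I would do.

1. Add the exclusion gene trbK between the mariner ends. This matters more than anything else below. Use promoter BBa_J23108 for constitutive expression, with a ribosome-binding site designed to 50,000 arbitrary units in the De Novo DNA calculator. It will remain in your mutants, where it might alter fitness or obstruct another RP4 mating.

2. Pilot the old and new plasmids at both 1:1 and 10:1, since your strain may differ from the one in which the benefit is established. Include recipients alone, and start every plate with the same number of recipients.

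3. Give all matings 5 hours on LB agar at 30°C.

4. Resuspend the cells and plate without the donor's required supplement. Count total recipients without gentamicin and edited recipients with it, then convert both to cells per mating.

5. Compare those absolute numbers. The usual advantage for trbK at 10:1 is about thirtyfold. Its edited fraction will be lower, so don't reject it on that basis.

6. If neither plasmid performs, the pilot won't tell you whether crowding, protection or delivery is at fault. Reduce the donors and examine delivery, trbK expression and the strain's restriction or CRISPR defences. If both perform equally well, keep your existing plasmid.

7. If trbK gives more, scale it up at the better ratio. Sibling colonies inflate plate counts, so sequence the pool and continue until unique insertions reach your target.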